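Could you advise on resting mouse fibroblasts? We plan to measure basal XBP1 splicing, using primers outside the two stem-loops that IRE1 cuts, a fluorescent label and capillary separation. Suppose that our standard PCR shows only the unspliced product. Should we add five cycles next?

You would be hunting a rare form while an enzyme works on a large excess of its folded relative. Processing can turn a little of one into the other, much as mildly acidic extraction turns the plant metabolite arogenate into extra phenylalanine.

If your unspliced cDNA yields a shortened product, resting cells will seem to have more IRE1 activity than they do. Plant bZIP60 gives just such a false spliced peak, probably through its double hairpin. For XBP1 this is only a suspicion.

Add the cycles, but also amplify genomic DNA under identical conditions and at similar unspliced input, checking that your primers give the same amplicon. A spliced-size peak there would reveal background, which you should subtract. If the unspliced signal saturates, use a spliced RNA standard curve and report corrected copies.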